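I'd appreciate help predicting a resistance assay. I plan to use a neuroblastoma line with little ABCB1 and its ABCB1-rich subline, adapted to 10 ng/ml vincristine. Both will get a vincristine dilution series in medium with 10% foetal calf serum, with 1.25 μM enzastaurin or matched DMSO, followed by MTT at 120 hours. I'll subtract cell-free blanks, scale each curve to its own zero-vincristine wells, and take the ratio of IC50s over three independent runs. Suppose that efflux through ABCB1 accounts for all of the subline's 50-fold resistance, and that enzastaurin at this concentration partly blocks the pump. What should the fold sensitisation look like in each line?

Partly blocking ABCB1 raises intracellular vincristine in the subline, but changes little in parental cells with few pumps. Enzastaurin might itself lower viability over five days, but scaling each curve to its own zero-vincristine wells divides that out, so independent toxicity would not shift the IC50 provided a usable signal remains.

The size of the shift depends on how much efflux survives. As a rough estimate from a simple linear model, blocking half gives twofold sensitisation, and blocking 90% gives about eightfold.

Expect a ratio (IC50 with DMSO over IC50 with enzastaurin) near 1 in the parental line, and clearly above 1 but below 50, plausibly severalfold, in the subline.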